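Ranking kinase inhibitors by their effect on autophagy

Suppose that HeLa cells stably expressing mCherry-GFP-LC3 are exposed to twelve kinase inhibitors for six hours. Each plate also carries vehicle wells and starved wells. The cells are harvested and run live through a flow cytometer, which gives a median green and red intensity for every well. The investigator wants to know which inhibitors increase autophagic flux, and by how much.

Score the two colours separately. Lysosomal acid quenches GFP, but mCherry is then degraded and can fall almost as far within six hours. Dividing green by red cancels this shared loss, so a real inducer may look inactive.

Give every treatment in parallel to cells expressing mCherry-GFP without LC3, since nonspecific shifts can be a third or more of the real effect. For each line and channel, calculate F = treated median / same-plate vehicle median, followed by R = F(LC3 line) / F(control line). Autolysosome formation is 1 − R(GFP), and degradation is 1 − R(mCherry). Positive values indicate activation, and negative values indicate inhibition.

Set thresholds from vehicle variation in at least three independent experiments, and rank the inhibitors by formation. Accompanying red loss supports complete flux, while green loss alone suggests lagging degradation. Retest across doses, and confirm by LC3 immunoblotting with and without bafilomycin A1.

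Findings differ between laboratories, so follow both channels through a starvation time course in your own line. Ratios remain useful if mCherry proves stable under all your treatments.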